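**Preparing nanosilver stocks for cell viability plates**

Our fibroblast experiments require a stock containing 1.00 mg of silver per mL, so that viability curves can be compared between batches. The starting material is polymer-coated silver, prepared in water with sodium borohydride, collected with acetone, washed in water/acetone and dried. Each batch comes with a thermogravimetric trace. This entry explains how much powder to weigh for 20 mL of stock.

A thermogravimetric residue sets only a ceiling on silver, because borohydride leaves sodium borate, which can precipitate in acetone and survives heating.

1. Dissolve weighed powder in nitric acid and assay silver by atomic absorption, since repeated washes may simply reprecipitate the salt.
2. Divide 20.0 mg by the measured silver mass fraction and weigh out that amount. Using the residue instead could lower every dose by something like a sixth.
3. Repeat the assay for each batch, because that estimate rests on little evidence and cannot serve as a standard correction.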